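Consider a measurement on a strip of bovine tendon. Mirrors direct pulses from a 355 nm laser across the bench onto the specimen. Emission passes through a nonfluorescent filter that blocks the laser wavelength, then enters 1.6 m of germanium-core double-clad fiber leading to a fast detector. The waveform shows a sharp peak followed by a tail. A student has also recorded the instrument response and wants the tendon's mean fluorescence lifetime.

Such a waveform arises when the specimen's decay is broadened by the instrument response. If ultraviolet pulses are launched into the cladding of the collecting fiber, the record also contains an early burst of fiber fluorescence, mainly from the launch end, which must be gated out. Here the excitation travels through air and is blocked before reaching the fiber, so that burst is absent. Analyze the complete pulse as usual. Subtract the baseline, calculate the centroid ΣtI(t)/ΣI(t) of the signal I, and subtract the instrument response centroid. Discarding the initial peak would remove real tendon emission and inflate the lifetime.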